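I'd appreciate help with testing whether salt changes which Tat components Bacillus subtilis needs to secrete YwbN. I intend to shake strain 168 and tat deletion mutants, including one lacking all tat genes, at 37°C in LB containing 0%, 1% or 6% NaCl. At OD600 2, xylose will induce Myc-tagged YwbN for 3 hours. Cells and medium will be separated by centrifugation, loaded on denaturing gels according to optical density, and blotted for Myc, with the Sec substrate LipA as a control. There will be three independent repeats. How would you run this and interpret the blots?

I'm relying on a method built for intact cells in ordinary broth, where protein in the medium means export. Does that hold at 6% NaCl, roughly 1 M? Lysis could mimic Tat-independent secretion, but B. subtilis adapts and grows at this salinity. Leakage of a few percent might explain a faint band, whereas secretion approaching wild-type levels would probably need substantial lysis. I would blot a cytoplasmic marker such as TrxA, since LipA cannot report leakage, and avoid washing cells in low-salt buffer.

The gels also assume similar salt loads. Salt could distort lanes, but precipitating the medium with TCA and washing with acetone largely removes it.

I would run it as planned, inducing each culture at OD600 2, loading by harvest density and comparing mutants with 168 at the same salinity. Reduced extracellular YwbN, with cellular YwbN present and LipA preserved, indicates a need for the deleted component. I expect TatAyCy dependence at 1%. A different pattern at 0% or 6% indicates that salt changes the requirement. Mature YwbN in the total tat mutant's medium, at a released fraction clearly above the cytoplasmic marker's, supports Tat-independent export without identifying the route. If LipA also falls, I would suspect a general secretion defect.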